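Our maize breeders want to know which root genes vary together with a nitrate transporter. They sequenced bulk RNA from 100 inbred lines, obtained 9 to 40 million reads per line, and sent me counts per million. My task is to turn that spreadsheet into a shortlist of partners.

I need the raw totals too. Counts per million assumes that every gene scales proportionally with library size, and many don't. Leftover trends inflate a correlation when they agree and depress it when they oppose, which PCA can miss even within one batch.

So I'll correlate every normalized gene with log total count, using Spearman. Chance puts roughly 5% beyond ±2/√n, here ±0.2. Given a clear excess, I'll fit each gene's log expression against log total and shortlist from the residuals. That could also remove real biology that tracks library size.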